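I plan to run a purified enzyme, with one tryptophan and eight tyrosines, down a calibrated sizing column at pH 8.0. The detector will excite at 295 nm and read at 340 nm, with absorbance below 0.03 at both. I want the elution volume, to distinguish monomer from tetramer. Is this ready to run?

Most people would ask whether the sample absorbs enough light to flatten its own peak, but your absorbance is too low for that.

A subtler issue is that two emitters sharing a channel are read as one. In silk and tissue gels, for instance, the tissue's fading glow makes crosslinking read low. Here, tyrosines may ionize, absorb at 295 nm and emit at 340-345 nm, imitating partly exposed tryptophan. A claim about burial would need a tryptophan-free control, and perhaps 7-azatryptophan excited at 310 nm.

That error requires attributing the light to a particular residue, however. You are asking when the protein emerges, and its tyrosines travel with its tryptophan. Run the column as planned, and compare the peak's position with your standards.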